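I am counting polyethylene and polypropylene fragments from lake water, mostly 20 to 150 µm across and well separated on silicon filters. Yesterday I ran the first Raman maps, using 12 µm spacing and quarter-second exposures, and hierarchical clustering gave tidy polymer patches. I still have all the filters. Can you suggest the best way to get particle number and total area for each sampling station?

Particle edges give weak spectra, so quick maps tend to drop rims and whole fragments, however tidy the clusters look. You might recover only half the number and a third of the area.

Photograph the filters in darkfield, outline particles by local thresholding and verify the outlines against hand-marked fields. Give each particle one 20 s acquisition near its middle, then count the library-confirmed plastics and sum their photographed areas.

Not every lab sees the same shortfall. Measure yours by dividing yesterday's mapped area by the confirmed optical area in the same fields.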